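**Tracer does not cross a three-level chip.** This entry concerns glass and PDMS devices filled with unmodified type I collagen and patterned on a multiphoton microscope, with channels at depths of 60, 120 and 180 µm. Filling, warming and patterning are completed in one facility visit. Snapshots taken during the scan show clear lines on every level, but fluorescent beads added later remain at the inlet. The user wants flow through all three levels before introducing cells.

**Likely cause.** Check how old the gel was when patterned before suspecting clogged beads or increasing pressure. Femtosecond pulses create a bubble that forces the collagen apart. Recently set gel fails to retain that space when the bubble collapses, possibly because crosslinking is incomplete. Bubbles survive for tens of seconds to two hours, which explains the convincing snapshots.

**Remedy.** Prepare new devices, giving priority to step 2.

1. Apply aminosilane and then glutaraldehyde to the glass and PDMS so that the gel stays attached.

2. Fill with collagen, set it thermally, and store it hydrated for about 24 hours before patterning.

3. Find the cavitation threshold in a spare gel of equal age. Try 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. For fixed optics, dose is proportional to power divided by scan speed. Treat 2 × 10⁵ J/cm² as a rough guide, since thresholds depend on the instrument. Expect tracks of a micrometre or less below threshold and lumens of around 8–10 µm above it.

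4. Calibrate each level separately, because deeper horizontal channels come out narrower.

5. Write the pattern, allow all gas to disappear, and measure cross-sections by confocal reflectance.

6. Perfuse fluorescent beads of about 0.5 µm through every level. Do so before seeding, as cells obstruct the beads.

7. For single-file cells, begin near 8 µm and adjust for the cell type. Smaller bores impede entry, while 12 µm bores connect better but let several cells in together.

**Limits.** Support for the 24-hour interval is qualitative and confined to rat-tail collagen at 4 mg/ml. Neither the shortest adequate interval nor the mechanism is established. Other preparations, photocrosslinked gels and much wider channels may respond differently. To check yours, repeat one pattern at several gel ages and select the youngest that consistently stays open and passes beads once free of gas.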